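Read hastily, a late count of HIV reporter DNA in T cells can suggest that a working integration inhibitor is useless. If the drug also silences the virus, treated cultures keep their copies, while untreated ones lose theirs, probably because cells expressing viral genes get outgrown.

Gene editing has its own version. Cells edited using the delivery chemical polyethylenimine can become scarcer with passage, even when the edit does no harm, probably because they absorbed the heaviest dose. Both measurements partly record a competition that nobody meant to hold.

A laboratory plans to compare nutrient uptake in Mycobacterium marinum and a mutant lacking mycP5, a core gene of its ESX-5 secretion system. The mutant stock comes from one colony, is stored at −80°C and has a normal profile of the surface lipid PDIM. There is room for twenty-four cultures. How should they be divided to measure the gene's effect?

Every mutant culture will descend from a cell that survived losing a normally essential gene. Such survivors are apt to carry a second, helpful change, and replication merely copies it. Here the competition took place during isolation, so, unlike with the T cells, an earlier harvest offers no protection. The winners are known to include cells with leaky outer membranes, whose uptake could be mistaken, very precisely, for the gene's effect.

Making PDIM does not prove that membrane intact. Before allocating cultures, restore the gene and confirm that secretion resumes. Test parent, mutant and this complemented strain in triplicate with discs containing 200 µg ampicillin and 25 µg clavulanic acid. Oversized clear zones in both derivatives signal a secondary defect. Then give each strain eight cultures, and attribute to mycP5 only the differences that complementation reverses.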